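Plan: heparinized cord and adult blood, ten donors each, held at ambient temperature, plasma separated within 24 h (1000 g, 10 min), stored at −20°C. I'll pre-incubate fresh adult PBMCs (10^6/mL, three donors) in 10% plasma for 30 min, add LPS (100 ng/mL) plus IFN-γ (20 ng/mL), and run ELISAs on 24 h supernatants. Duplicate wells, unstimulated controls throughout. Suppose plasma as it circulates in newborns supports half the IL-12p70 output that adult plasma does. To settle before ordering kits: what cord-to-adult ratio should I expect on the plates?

Your ELISA will report the IL-12 heterodimer accumulated over 24 h, made mainly by the adult monocytes and dendritic cells. The plasma itself should contribute negligible p70, and the unstimulated wells will check that. With the same responder cells and a strong stimulus, equivalent plasmas should give a ratio near one.

The step I would question is the wait before centrifugation. Platelets and leukocytes can release mediators such as TGF-β, and labile factors can decay. To create or erase a twofold difference, though, those changes would have to differ substantially between cord and adult blood and remain potent after tenfold dilution. Both sets are handled alike, the cells are unstimulated and at room temperature, and most plasma proteins and steroids survive a day in those conditions. Very short-lived mediators such as adenosine would be lost even with ordinary prompt processing, and your result would shift towards one if they carried most of the effect. Nothing here suggests that they do, so I would expect the hold mainly to add scatter. Keep the delays similar between groups and note any haemolysis.

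I also considered whether plasma could simply change how much LPS the cells see, since newborn plasma can contain less LPS-binding protein and soluble CD14. At 100 ng/mL LPS with IFN-γ and 10% plasma, delivery is unlikely to be limiting, so this should do little to distort the comparison.

Taking your twofold difference to apply at the plasma concentration tested, expect a cord-to-adult ratio of about 0.5. Absolute output may vary severalfold among your three PBMC donors, so calculate the ratio within each donor before combining them. Order a p70-specific kit that reads down to a few pg/mL, so that the cord wells from a weak responder stay on the curve.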